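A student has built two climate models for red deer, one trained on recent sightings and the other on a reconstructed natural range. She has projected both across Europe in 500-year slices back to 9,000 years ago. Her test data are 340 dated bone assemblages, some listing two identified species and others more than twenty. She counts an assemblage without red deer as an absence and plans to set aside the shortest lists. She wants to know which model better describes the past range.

**1. Should setting aside the short lists improve discrimination?**

She should be prepared for it to get worse. Short lists do contain false absences, but removing them changes which places are tested. Rich assemblages, including those without red deer, can lie mostly where the models predict suitable climate. She would then discard easy true negatives along with missed presences. Specificity and AUC can fall while sensitivity and precision rise, and the true skill statistic (TSS) falls if specificity loses more than sensitivity gains.

**2. How can she tell whether this applies to her sites?**

The evidence for the pattern is narrow, so she needs to check. She fixes each model's threshold using modern data and assigns each assemblage to every slice its dates overlap. She then compares the share of poor and rich sites predicted suitable, separately for absences and presences. A higher share at rich absences means specificity will fall, and a higher share at rich presences means sensitivity will rise. She also confirms that the reconstructed range was not drawn from her test bones.

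**3. How should she choose between the models?**

She should use the filter to see whether their ranking holds. She scores all sites, then raises the minimum one species at a time to about five or ten, stopping if either class becomes scarce. At each step she reports prevalence and counts true positives (a), false positives (b), false negatives (c) and true negatives (d).

- Sensitivity is a/(a+c), and specificity is d/(b+d).
- TSS is their sum minus one.
- Precision is a/(a+b).
- Sørensen is 2a/(2a+b+c), and F2 is 5a/(5a+b+4c).

She compares models within each cutoff, because rising prevalence lifts precision, Sørensen and F2 without added skill. Since even rich sites give uncertain absences, she favours sensitivity, F2 and Sørensen. To catch overprediction, she checks modern fit, fossil TSS and AUC, and the scores from predicting deer everywhere.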